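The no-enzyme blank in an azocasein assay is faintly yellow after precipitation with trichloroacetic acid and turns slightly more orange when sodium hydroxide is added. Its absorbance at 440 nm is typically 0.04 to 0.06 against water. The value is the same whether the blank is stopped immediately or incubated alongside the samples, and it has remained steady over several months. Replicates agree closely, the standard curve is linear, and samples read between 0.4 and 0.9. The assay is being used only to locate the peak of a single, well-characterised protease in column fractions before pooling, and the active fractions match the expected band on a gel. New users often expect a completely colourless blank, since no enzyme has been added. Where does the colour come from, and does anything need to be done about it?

The colour comes from the azocasein itself, and nothing needs fixing. Preparations contain a little free dye and some short, dye-labelled peptides that stay soluble in trichloroacetic acid when the intact protein precipitates. Sodium hydroxide deprotonates the dye, deepening it from yellow to orange, just as it does in the samples.

A blank of 0.04 to 0.06 is normal. Because the immediately stopped and incubated blanks agree, there is no detectable substrate breakdown or contaminating protease activity during the assay. Even the weakest samples read more than six times the background, which is ample for locating a peak, and the gel supports the result.

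Keep including a blank with each run, subtract it and pool the fractions as usual. A new substrate lot may give a somewhat different baseline. For new users, add a line to the protocol: "A pale yellow blank that turns slightly orange in alkali is expected, typically 0.04 to 0.06 at 440 nm against water."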